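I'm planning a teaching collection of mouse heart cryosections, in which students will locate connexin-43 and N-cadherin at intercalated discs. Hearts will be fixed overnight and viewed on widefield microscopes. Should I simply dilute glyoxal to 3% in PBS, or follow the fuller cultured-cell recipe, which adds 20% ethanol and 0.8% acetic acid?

The fuller recipe's extras were chosen for a different sample. A published ingredient list can look like a set of requirements, although what each item contributes may change, or reverse, with the material.

For mouse heart, the available evidence, which is modest, goes against both extras. Ethanol reduces junction contrast somewhat, while the acid reduces N-cadherin signal-to-noise to about a sixth, with or without ethanol. Why it does so is unknown. Your students would struggle to find the discs, let alone compare two proteins there.

Take the simple dilution. Add 3.75 mL of 40% glyoxal to 46.25 mL of PBS, and keep it dark at 4°C for up to a month. Perfuse after a PBS flush, then immerse overnight in the cold. Check on a confocal that connexin-43 lies beside N-cadherin, and keep acid out unless a separate trial shows that some later target benefits.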